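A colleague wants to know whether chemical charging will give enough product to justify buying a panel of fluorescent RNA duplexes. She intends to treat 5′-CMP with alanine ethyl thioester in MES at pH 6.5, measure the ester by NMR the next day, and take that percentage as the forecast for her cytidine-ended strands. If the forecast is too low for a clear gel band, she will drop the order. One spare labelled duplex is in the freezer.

The phosphate on CMP is a monoester, whereas the one preceding her terminal cytidine is a diester. With this thioester, monoesters give much less product than plain nucleosides, yet RNA's terminal diol reacts well. My bet is that the extra charge pushes up the diol's pKa. Her forecast could lead her to cancel a perfectly useful order.

She should base it on unprotected cytidine, whose 5′-hydroxyl hardly competes. The recipe is 20 mM cytidine and 200 mM thioester, with its amine free, in 0.5–1 M MES at pH 6.5. After 18–24 hours at room temperature, she can expect NMR to show a fifth to a quarter as ester.

Not every lab gets the same pattern, so the spare duplex is worth using now. She should treat it, cytidine and CMP in separate tubes, verify each pH, and compare how much ester forms and where. If cytidine departs markedly from the duplex or shows appreciable 5′-ester, the duplex must supply the forecast. Otherwise, she should decide the purchase on the cytidine yield.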